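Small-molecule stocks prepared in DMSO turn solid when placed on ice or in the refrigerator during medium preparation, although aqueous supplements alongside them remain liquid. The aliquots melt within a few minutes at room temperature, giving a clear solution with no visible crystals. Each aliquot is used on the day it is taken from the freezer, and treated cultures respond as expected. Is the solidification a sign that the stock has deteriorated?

No, this is normal. Pure DMSO freezes at about 18.5°C, so stocks solidify on ice or in the refrigerator while aqueous solutions stay liquid. A clear solution after thawing and the expected response in culture indicate that yours are fine.

Keep the day's aliquot at room temperature while preparing medium, protected from light if the compound is sensitive. Let it thaw completely before opening, since DMSO absorbs moisture, then mix and spin briefly. Adding it to warm medium with prompt mixing helps prevent precipitation.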